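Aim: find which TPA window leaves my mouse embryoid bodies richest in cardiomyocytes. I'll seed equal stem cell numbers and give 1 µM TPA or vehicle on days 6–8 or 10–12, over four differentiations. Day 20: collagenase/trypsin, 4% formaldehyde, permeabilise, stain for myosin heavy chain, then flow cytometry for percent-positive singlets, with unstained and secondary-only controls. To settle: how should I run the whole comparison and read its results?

Collagenase and trypsin do more than release cells: they can rupture large myocytes or leave them in clumps that your singlet gate discards. To reverse the ranking, that loss would have to differ substantially between arms. By day 20, at least eight days after TPA, a largely shared loss is more likely, provided digestion is standardised and leaves little residue. Trypsin cannot reach myosin in intact cells, and the autofluorescence and secondary binding that follow fixation and permeabilisation are covered by your controls.

The antibody may also label more than you intend, because a pan-sarcomeric clone recognises skeletal myosin. Skeletal muscle is usually a minor component of ordinary embryoid bodies, so it would mainly matter in a close contest. A cardiac-selective clone, or a cardiac troponin I co-stain, would address it.

TPA could also raise the percentage by suppressing other lineages. That would undermine a claim of making more cardiomyocytes, but you asked which cultures end up richest in them, and a proportion measures exactly that.

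Run it as planned, with all four arms in each differentiation, each window having its own matched vehicle and identical washes. Digest and stain the arms together, and apply common debris, singlet and positivity gates, keeping scatter gates wide enough for large myocytes. Compare the two TPA arms within each differentiation, and each against its vehicle. The window with the consistently higher percentage is your choice, provided it also beats its vehicle; if the difference is within the variation between paired runs, report no clear winner. Describe the result as enrichment, adding total cell counts only if you also want yield.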